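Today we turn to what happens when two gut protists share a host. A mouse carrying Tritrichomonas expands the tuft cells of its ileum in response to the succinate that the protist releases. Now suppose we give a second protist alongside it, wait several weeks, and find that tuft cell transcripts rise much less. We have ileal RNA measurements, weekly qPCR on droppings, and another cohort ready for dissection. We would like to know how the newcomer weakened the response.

The usual move is to compare Tritrichomonas copies in the droppings, find them equal, and declare that the newcomer suppresses immunity. But droppings report what is shed, and shedding can hold steady while the population in the cecum shrinks. It is the cecal population that tracks ileal tuft transcripts.

So when you dissect, take cecal contents, feces and distal ileum from every animal, including uninfected and singly infected controls. Quantify each protist by ribosomal DNA qPCR against a standard curve. Plot Pou2f3 and Sucnr1 against cecal copies, then separately against fecal copies, and fit expression against cecal burden, group and sex. If the groups share one line, having fewer protists may be explanation enough. If they separate at comparable burdens, look for something more.

You may ask why we don't sample the ileal contents. There, qPCR often fails or scatters widely. And succinate? Its cecal level can stay high even as the response fades.

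The evidence for this is limited and correlational, so let your own plots test it, and write "associated with."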